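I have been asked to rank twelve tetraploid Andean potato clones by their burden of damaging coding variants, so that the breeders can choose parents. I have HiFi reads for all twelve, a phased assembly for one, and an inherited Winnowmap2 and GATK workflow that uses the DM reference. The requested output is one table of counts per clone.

My first worry was dosage, but I could lose more accuracy to DNA that DM lacks. Its reads can land on related repeats with excellent mapping scores, even within a confident mask. False coding changes would then make the most structurally different clones look like the worst parents.

I will therefore benchmark on the assembled clone before counting anything, taking truth from regions where all haplotypes align one-to-one. I expect minimap2 to beat Winnowmap2 on F1 here, and their equal performance in humans gives me no reassurance. Still, that expectation rests on little plant material, and a minimap2-based truth could tilt the result, so I will try both.

Next I need reads whose sources I know. I will simulate them from the assembly at about 10-fold and 30-fold, call variants, and repeat using only reads that take most of their bases from one-to-one sequence. Recall may dip. If precision recovers and extra depth stops hurting, I have a mismapping problem, and I will evaluate stricter masks or a closer reference before ranking parents.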